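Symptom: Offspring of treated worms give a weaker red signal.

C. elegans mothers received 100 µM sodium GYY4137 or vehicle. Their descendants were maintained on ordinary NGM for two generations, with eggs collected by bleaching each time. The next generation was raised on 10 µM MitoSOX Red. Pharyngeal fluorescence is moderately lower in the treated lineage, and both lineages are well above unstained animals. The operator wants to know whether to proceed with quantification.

Diagnosis: GYY4137 can produce falsely dim worms when it shares a plate with MitoSOX, because it can quench the probe and leave the animals little working dye. That arrangement calls for a worm-free compatibility test and separate staining.

Here, the donor was last used generations before the dye. Both lineages were stained on plates that never contained it, so it had no opportunity to quench their probe supply.

Action: Keep the staining protocol and quantify normally.

1. Use animals that spent an hour on seeded, dye-free plates to clear the gut.
2. Outline the terminal pharyngeal bulb in raw images taken at fixed settings.
3. Subtract the autofluorescence of unstained animals from the matching lineage.
4. Compare independently founded lineages, since siblings do not replicate the ancestral treatment.

Interpretation: Report a reproducible difference as lower MitoSOX fluorescence in the descendants. As with any result from this dye, check membrane potential and obtain an independent redox readout before attributing it to superoxide, because depolarized mitochondria accumulate less probe.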